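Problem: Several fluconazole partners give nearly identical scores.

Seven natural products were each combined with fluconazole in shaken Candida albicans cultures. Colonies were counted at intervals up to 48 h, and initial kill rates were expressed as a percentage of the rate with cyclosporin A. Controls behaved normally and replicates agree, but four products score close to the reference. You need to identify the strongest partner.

Likely cause: Initial rates cannot distinguish lasting killing from a decline followed by recovery. Even the cyclosporin combination can regrow by day three in a properly working assay.

Remedy: Repeat with daily sampling through 72 h, retaining seemingly cleared cultures. Spread washed cells on drug-free agar, both diluted and as 100 µl undiluted. Replace the percentage score with the log₁₀ reduction between 0 and 72 h, and put the largest first. If several products finish below detection, report them as equal, then try plating more volume or reducing their doses.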